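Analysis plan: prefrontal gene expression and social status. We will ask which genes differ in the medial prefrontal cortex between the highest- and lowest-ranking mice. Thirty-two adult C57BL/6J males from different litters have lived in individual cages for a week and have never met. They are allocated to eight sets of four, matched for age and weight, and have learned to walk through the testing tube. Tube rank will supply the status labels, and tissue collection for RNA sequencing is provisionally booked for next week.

The obvious schedule is five days of tube contests followed by dissection. However, strangers that meet only in the tube are likely to be swapping places even after a week, so our expression contrast could rest on noisy labels. Brief contests probably offer too little territorial interaction to establish dominance.

We will therefore postpone collection and proceed as follows.

1. Keeping single housing, we will stage resident-intruder encounters, with every pair meeting once in each member's cage for 30 to 60 minutes under dim red light. Each set needs twelve encounters over about six days.
2. We will divide each mouse's defensive time by the pair's total. Larger shares should predict lower rank, whereas attacks and weight will not serve as proxies.
3. We will then run two tube round robins daily, reversing the order in the second, for at least seven days.
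4. Only sets with ranks unchanged for at least four round robins will be sequenced.

Because findings differ among laboratories, we will confirm before dissection that our winners repeat more often than in simulated coin-flip tournaments.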